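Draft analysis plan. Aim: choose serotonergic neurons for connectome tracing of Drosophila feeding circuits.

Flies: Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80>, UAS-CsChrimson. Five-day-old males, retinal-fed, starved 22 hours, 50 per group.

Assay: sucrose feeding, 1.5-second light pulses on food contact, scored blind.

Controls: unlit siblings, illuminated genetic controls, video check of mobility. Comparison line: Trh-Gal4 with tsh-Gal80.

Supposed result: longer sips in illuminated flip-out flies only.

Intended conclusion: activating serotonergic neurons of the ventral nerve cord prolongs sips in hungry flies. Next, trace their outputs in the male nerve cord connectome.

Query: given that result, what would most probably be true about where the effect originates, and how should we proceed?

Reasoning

Your unlit siblings and illuminated genetic controls cover genotype and light artifacts, and the video should catch flies that simply freeze on the food. So I would believe the effect and concentrate on which cells produce it.

Using tsh to mean nerve cord assumes that it marks only the cord. Your flip-out, however, records any tsh-LexA activity in a cell's history, so transient developmental expression could leave brain neurons permanently expressing CsChrimson. Subesophageal serotonergic neurons would be obvious suspects for a feeding phenotype. Those cells should also be active in the tsh-Gal80 line once its Gal80 has decayed, and that line shows nothing. This counts against a brain origin, though it could hide one if other brain serotonergic neurons suppress feeding when activated alongside them.

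What could pass both genetic tests without being in the cord? The division into brain and cord works for a dissected central nervous system, but tsh patterns the trunk more broadly, and your light reaches the whole fly. Any peripheral or gut-associated cell sharing tsh and Trh-Gal4 activity would be switched on in the flip-out and off in the comparison, exactly like a cord neuron. Serotonergic innervation of the foregut and crop makes this relevant to sip duration, although I don't know whether your reagents capture it.

The cord remains my best single guess, but with too little confidence to start tracing, since the result only locates the effect in Trh-Gal4 cells with a history of tsh-LexA activity. I would first map CsChrimson expression in both exact genotypes, with serotonin staining, across brain, cord, legs and gut with its ganglia attached. If the flip-out labels cells outside the cord, repeat the behavior with an independent intersection that excludes them. Trace the cord neurons once the longer sips follow those cells specifically.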